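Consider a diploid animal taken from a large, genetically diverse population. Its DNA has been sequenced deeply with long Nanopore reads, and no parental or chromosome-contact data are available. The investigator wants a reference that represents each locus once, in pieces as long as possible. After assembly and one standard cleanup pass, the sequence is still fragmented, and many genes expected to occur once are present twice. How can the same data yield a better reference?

Each read comes from one of two chromosome copies. Where those copies are similar, the assembler merges their reads into one path. Where they diverge, the path forks, producing both a redundant allelic contig, or haplotig, and breaks around it.

It follows that deleting haplotigs addresses only the redundancy. The forks came from the reads, so removing one branch's reads should allow a new assembly to continue through the other branch. The haplotigs identify which reads to remove. Since one pass can miss some, the process must be repeated.

1. Record the draft's length, contig N50, and complete and duplicated BUSCO percentages.
2. Identify haplotigs with purge_dups.
3. Align the current reads using LAST and last-split, which places each segment uniquely. Include the haplotigs in the target, or their reads could settle on the retained allele.
4. Eliminate reads placed on haplotigs, keeping everything else, even unaligned reads. For split reads, going by the majority of aligned bases is sensible but untested.
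5. Assemble the survivors from scratch with Flye, and save the assembly and its metrics.
6. Return to step 2 until no haplotigs are found. Filtering halves local depth, so derive new cutoffs from each histogram; half depth alone no longer implies redundancy.
7. Select the round that best reconciles high contiguity with low duplication, then polish it.

Mistaken flags remove useful reads, so later rounds are not necessarily better. Reject any with appreciable loss of BUSCO completeness, judged against the draft and close relatives under identical settings. The original reads should cover your selection mostly at full depth, apart from hemizygous regions and alleles too divergent to align.

The reasoning also sets the limits. Half the coverage must be enough to assemble, and a mosaic of the haplotypes must be acceptable. Practical evidence is thin, so measure the improvement over the once-purged draft.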